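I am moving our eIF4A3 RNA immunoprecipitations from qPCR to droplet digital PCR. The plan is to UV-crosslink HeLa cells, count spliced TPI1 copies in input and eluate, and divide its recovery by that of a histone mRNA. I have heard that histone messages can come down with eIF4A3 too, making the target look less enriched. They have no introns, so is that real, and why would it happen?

Yes, it is real. In human cells, eIF4A3 and Casc3 crosslink above control levels to histone and other intronless RNAs as classes, though less than to spliced RNAs. The likeliest reason is that these proteins sit on a small share of the molecules, with fleeting contacts or unrecognized splicing as runners-up.

Counting droplets leaves the arithmetic intact, so a reference enriched threefold cuts your answer to about a third. Labs get differing results, however, and your histone message may cost you almost nothing.

Run a matched irrelevant-antibody immunoprecipitation (IP) beside the specific one in three biological replicates. Count TPI1, your histone and another intronless candidate in both eluates and the input. Correct the counts for dilution, scale the input to the lysate volume used per IP, and divide eluate copies by input copies to get recovery.

Keep the histone as background if its two recoveries match. If it is higher with anti-eIF4A3, see whether depleting eIF4A3 lowers it, and start by dividing specific TPI1 recovery by control TPI1 recovery instead.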